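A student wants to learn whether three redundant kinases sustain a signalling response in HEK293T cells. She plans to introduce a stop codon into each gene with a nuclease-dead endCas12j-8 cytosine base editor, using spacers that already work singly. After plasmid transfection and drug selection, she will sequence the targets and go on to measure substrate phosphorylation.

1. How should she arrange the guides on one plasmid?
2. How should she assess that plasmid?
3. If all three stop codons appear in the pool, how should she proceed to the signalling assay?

Answer 1. She should use one U6 promoter followed by repeat, first spacer, repeat, second spacer, repeat, third spacer, and expect edits in all three genes. She should pair it with her endCas12j-8 editor, whose five arginine substitutions often raise editing severalfold or more.

The tempting answer is to release each guide with tRNAs or ribozymes. In a purified reaction, Cas12j uses the same RuvC site to cut DNA and to process arrays, so a nuclease-dead editor seems to need help. In transfected HEK293T cells, though, this editor works from three-spacer arrays with direct repeats as the only separators, even with no ribozyme at the end. Designing from the purified enzyme's behaviour would give her a longer, more elaborate construct without a demonstrated need.

Answer 2. She should transfect some wells with the array and others with a mixture of the same three single-guide plasmids. Both groups must receive the same amount of editor and the same total guide DNA. After selection, she should compare conversion at the base that creates each stop codon. A value that is consistently lower with the array means it is sacrificing efficiency at that target.

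An array finished with a single HDV ribozyme edits about as well as separate guides. Whether dropping that ribozyme gives up some efficiency hasn't been settled, so she should retain it if she wants the design known to match them.

Answer 3. She should treat the pool as a mixture of genotypes. Efficient editing is still partial, and the percentage at each gene doesn't reveal how many cells carry all three stops. With redundant kinases, remaining intact copies could sustain phosphorylation and hide the effect she is looking for. Her next move is to isolate clones, genotype all three genes, and run the signalling assay on confirmed triple knockouts.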